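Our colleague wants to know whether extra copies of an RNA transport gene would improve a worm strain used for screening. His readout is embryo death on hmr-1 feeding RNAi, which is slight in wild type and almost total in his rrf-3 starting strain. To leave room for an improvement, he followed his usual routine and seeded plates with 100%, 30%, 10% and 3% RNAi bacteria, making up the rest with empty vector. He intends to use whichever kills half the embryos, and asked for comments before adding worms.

I would reseed at 100%, 85%, 75%, 67% and 50%, using cultures of matched density. With a clone this weak in wild type, rrf-3 may be only just over the threshold for lethality, and even two-thirds strength could let most embryos hatch. All three of his diluted conditions might then show nothing. He can also drop the half-killing target. The strongest mixture giving around 5–20% death in the starting strain leaves ample room to see the transgene help. Such steepness is thinly documented, so he should check it on these plates and dilute further only if death remains common at 50%.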